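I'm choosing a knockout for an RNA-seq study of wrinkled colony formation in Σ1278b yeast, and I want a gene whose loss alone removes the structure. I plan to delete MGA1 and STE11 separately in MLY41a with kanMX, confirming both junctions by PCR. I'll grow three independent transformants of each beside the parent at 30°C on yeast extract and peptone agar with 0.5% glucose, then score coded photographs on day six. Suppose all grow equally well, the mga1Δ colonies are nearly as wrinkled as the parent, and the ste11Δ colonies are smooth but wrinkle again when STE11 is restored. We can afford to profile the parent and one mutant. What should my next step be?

The aim is a single deletion that removes wrinkling, and only one mutant can be profiled. Under the stated conditions, mga1Δ stays nearly as wrinkled as the parent, while ste11Δ is smooth and wrinkles again when the gene is restored.

Choosing genes by their reputation in filamentous growth assumes that requirements carry over between assays, including from nitrogen-starved diploids. MLY41a is haploid and is growing here on rich agar with low glucose, so its own colony phenotypes should decide. Whatever MGA1 does elsewhere, losing it does not remove this structure. Redundancy might explain that, but pursuing a double mutant would abandon the stated aim.

I see little room for an artefact in the STE11 result. Equal growth argues against colonies that are merely too small to wrinkle by day six, and coded photographs limit scoring bias. Three independent transformants and the rescue make a secondary mutation or an effect of kanMX on a neighbouring gene very unlikely. Junction PCR could miss a retained copy of MGA1, but that is improbable in all three transformants and would not weaken the case for STE11.

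Ste11 also serves mating and one branch of osmotic signalling. This medium imposes little osmotic stress, and the Sln1 branch remains available. Basal expression of mating genes will probably fall, however, alongside filamentation targets such as FLO11. Other differences may follow from the changed colony shape. That limits how the gene list can be read, but does not disqualify a mutant chosen for losing the structure.

The next step is to profile ste11Δ against MLY41a, using the three independent deletion transformants and three separately grown parent replicates. I would harvest whole colonies on day six at 30°C, grown side by side on one batch of the same 0.5% glucose agar. In the analysis, I would flag pheromone-response genes so that their dependence on Ste11 is not mistaken for a role in wrinkling. I am confident that this is the right mutant and that no further screening is needed first.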